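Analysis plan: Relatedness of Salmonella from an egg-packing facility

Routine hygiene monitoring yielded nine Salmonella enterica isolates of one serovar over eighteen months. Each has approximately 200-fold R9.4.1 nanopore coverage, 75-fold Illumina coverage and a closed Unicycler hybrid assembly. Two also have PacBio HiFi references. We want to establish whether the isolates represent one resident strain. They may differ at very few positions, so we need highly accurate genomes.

Every assembly will receive one round of basecaller-matched medaka followed by four rounds of NextPolish. Omitting medaka would probably leave several times more errors, apparently because short reads cannot correct some repeats. We anticipate thousands of temporary errors after medaka, chiefly homopolymer indels that NextPolish removes. Intermediate sequences will therefore inform neither pipeline selection nor relatedness.

Because polisher rankings vary, we will also finish the two HiFi isolates without medaka. We will mask reference regions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. After MUMmer alignment, substitutions and indels will be counted separately and multiplied by assembly length divided by aligned length. Differences of a few errors will count as ties.

For SNP distances that exclude indels, we expect a smaller benefit and will evaluate Polypolish in place of NextPolish, since it tends to leave fewer substitutions. Regions with poor Illumina coverage will be flagged because medaka's errors may remain there.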